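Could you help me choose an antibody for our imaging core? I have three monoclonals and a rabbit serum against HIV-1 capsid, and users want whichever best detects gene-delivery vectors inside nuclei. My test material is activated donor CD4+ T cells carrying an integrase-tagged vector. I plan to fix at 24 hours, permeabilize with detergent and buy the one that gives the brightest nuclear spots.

All four could look poor, because a coat of CPSF6 conceals nuclear capsid from monoclonals and sera alike. Your cells, like SupT1, need PF74 to displace that coat and methanol extraction as well. Either one is enough in HeLa-derived cells, and nobody knows why T cells differ.

Test each antibody with no treatment, PF74 only, methanol only and the combination. For the combination, add 15 µM PF74 at hour 22 and incubate at 37°C. Settle the cells on coated coverslips in the drug, and fix at hour 24 with 4% formaldehyde for 15 minutes. Wash, extract for 10 minutes in ice-cold methanol, rinse, block and stain.

After verifying that the tag tolerates methanol, use it to define spots. Score each antibody as nuclear spot intensity divided by average glass-bound virion intensity in its DMSO control.

Tell users to revalidate for macrophages or other cells, minimize the pulse, and check nuclear counts against DMSO, since reports conflict on spot disappearance. PF74 can breach capsids, expose DNA and shift complexes out of speckles, so those properties must be measured without it.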